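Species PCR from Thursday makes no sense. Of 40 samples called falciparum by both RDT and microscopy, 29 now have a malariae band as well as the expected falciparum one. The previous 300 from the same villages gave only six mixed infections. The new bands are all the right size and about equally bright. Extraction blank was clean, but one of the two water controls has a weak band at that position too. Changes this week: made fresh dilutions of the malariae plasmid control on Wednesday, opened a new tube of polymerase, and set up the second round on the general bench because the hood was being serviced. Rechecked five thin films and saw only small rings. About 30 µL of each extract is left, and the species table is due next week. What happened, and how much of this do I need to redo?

This is almost certainly contamination, probably from Wednesday's malariae plasmid reaching your bench, pipettes or reagents. The positive water and uniform bands both fit. Old amplicon on the general bench comes next, and the polymerase is unlikely unless contaminated after opening. The clean extraction blank suggests your extracts survived, so you probably only need to repeat the malariae PCR, from round one, on all 40.

1. Discard Thursday's first-round products and the opened water, working primers and reagents, including that polymerase. Clean surfaces and pipette exteriors with fresh 10% household bleach for ten minutes, then rinse.
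2. Prepare mixes in the hood or a room free of plasmid and product, with filter tips and clean pipettes. Take eight waters through both rounds before spending any extract. If any amplify, replace the primer stocks and borrow pipettes.
3. Set aside 10 µL of each extract. Rerun using 2 to 5 µL, with the extraction blank and a water every five samples, adding a dilute positive control last.
4. If many stay positive with clean waters, the extracts may contain plasmid. Check with vector primers or a malariae target outside the insert, and re-extract any that are contaminated.

Your earlier rate predicts about one real mixed infection, so confirm any survivors from fresh extractions. If time runs out, report the falciparum calls and mark malariae as pending.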